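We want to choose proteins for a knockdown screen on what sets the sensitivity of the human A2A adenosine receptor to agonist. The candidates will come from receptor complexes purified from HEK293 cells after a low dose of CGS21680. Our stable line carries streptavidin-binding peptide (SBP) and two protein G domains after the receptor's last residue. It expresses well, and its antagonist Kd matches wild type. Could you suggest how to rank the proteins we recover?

Your cassette sits on the cytoplasmic side, where Gs and regulators bind. On A2A, expect it to cut agonist potency roughly twentyfold while leaving antagonist affinity normal. Your low dose may barely stimulate these cells, so fix the bait before ranking anything.

1. Rebuild it as two protein G domains, TEV site, SBP and full-length receptor with its native stop codon. The short N-terminus tolerates this despite lacking a signal peptide.
2. Isolate about three stable clones and match them to untagged lines by antagonist Bmax, since spare receptors can mask weak coupling.
3. Run full CGS21680 cAMP curves. Require EC50(tagged)/EC50(untagged) near one, within clonal variation, and a comparable maximum. Choose your dose from these curves.
4. Purify from stimulated, vehicle-treated and untransfected cells by IgG capture, TEV release, streptavidin capture and biotin elution.

Then remove background proteins and rank the rest by reproducible change with agonist. Check surface expression and treat chaperones cautiously, because immature receptor from the endoplasmic reticulum also purifies.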